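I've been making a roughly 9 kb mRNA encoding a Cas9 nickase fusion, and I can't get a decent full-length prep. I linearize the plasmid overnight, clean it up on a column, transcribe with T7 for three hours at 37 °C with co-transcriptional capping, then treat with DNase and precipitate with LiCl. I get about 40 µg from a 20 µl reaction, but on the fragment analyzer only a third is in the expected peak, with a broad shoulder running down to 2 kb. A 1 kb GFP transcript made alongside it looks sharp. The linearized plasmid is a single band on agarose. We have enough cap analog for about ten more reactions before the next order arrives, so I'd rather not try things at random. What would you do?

My best bet is that the reaction runs too long and warm. Magnesium-driven hydrolysis and premature termination both hurt 9 kb far more than 1 kb. You have yield to spare, so trade some for integrity.

First, rerun existing RNA after two minutes at 70 °C and snap cooling, alongside a long RNA ladder, to exclude a sizing artifact. Then troubleshoot in 10 µl reactions without cap analog, restoring full GTP if your recipe reduces it.

- Compare 30 and 37 °C, sampling into EDTA at 30, 60, 120 and 180 minutes. A peak that deteriorates means degradation, so stop earlier. A shoulder present throughout suggests incomplete transcription, which cooler reactions may help.
- Test a fresh template, digested for one to two hours, treated with proteinase K and phenol-chloroform extracted. Columns can leave miniprep RNase behind, and template nicks are invisible on ordinary agarose. Include RNase inhibitor.
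- Compare samples before and after DNase and LiCl. If damage appears there, skip any heat inactivation and avoid overdrying the pellet.

Confirm the best condition with one capped reaction, probably around 30 °C for 60 to 90 minutes.

If it's still poor, titrate magnesium or try a kit intended for long transcripts. With an encoded poly(A) tail, oligo(dT) purification will also remove prematurely terminated products and could rescue your existing prep.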